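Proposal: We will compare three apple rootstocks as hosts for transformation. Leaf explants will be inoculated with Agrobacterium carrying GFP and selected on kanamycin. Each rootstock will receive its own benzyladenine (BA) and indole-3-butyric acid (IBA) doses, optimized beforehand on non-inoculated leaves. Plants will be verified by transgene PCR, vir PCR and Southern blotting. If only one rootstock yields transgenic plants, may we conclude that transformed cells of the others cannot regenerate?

Review: False positives from escapes or lingering bacteria would be the customary objection, and your three verification assays answer it. My concern is that the optimization takes place before the treatment, while the outcome is measured after it. Tailoring conditions to each candidate looks fair, but if the treatment shifts their requirements, the comparison rewards whichever happens to remain suited to its old conditions.

Here a rootstock could fail simply because its infected cells, under kanamycin, need hormones other than those its healthy leaves prefer. You would underrate it, and report a property of the medium as a limit of the genotype. This remains a suspicion for apple. Among grapevines, however, some cultivars transform on their usual medium, while one responds to indole-3-acetic acid (IAA) and not to higher IBA. No mechanism has been established.

Please move the hormone screen to inoculated explants under selection, and make auxin type a factor for any rootstock that fails. I suggest IAA and IBA at every 0.1 mg/L from 0.1 to 0.5, crossed with BA levels around your present ones. Grape seems to peak near 2.5 mg/L BA and 0.4 mg/L IAA, but that is too weakly supported to import untested. Budget about 150 explants per treatment across infection batches, retain each formulation from preculture through shoot formation, and compare the rootstocks on their respective best media.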